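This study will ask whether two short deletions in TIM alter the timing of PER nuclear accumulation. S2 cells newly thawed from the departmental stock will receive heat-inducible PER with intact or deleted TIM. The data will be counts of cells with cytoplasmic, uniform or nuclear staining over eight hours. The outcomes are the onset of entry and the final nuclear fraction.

The first analysis will compare wild-type entry with co-transfected full-length importin α1 against empty vector. Some sublines appear deficient in this import adaptor, which could make all constructs look equally sluggish. Because supporting evidence is sparse, our own pilot will decide. If supplementation advances onset or raises the plateau, deletions will be compared at a fixed importin dose, with matched unsupplemented wells to reveal defects hidden by excess. Any shortening will be attributed to import capacity. Since importin apparently does not limit fly period, conclusions about clock timing will await neuronal confirmation.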